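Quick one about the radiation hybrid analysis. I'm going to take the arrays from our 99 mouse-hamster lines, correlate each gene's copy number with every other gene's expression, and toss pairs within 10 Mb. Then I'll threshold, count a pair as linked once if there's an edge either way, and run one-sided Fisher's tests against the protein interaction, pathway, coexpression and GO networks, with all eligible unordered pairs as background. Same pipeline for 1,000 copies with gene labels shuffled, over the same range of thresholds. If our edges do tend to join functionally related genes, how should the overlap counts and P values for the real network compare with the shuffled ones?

The real network should share more pairs with the references than the shuffled copies do, and give smaller Fisher P values, over a range of thresholds. The shuffled counts should scatter around chance, which is roughly your number of linked pairs times the fraction of eligible pairs linked in the reference.

Shuffling labels keeps the network's size and shape but breaks the connection between edges and gene function, so any functional excess disappears. The separation should be clearest at intermediate thresholds. Very loose ones dilute the signal with noise, and very strict ones leave too few edges for much power, even if their fold enrichment is high.

I did consider whether dropping direction could distort the significance. It could if you counted reciprocal edges twice, or tested unordered pairs against an ordered background. You count each pair once, use an unordered background and treat the shuffles identically, so the comparison is consistent. You only give up information about which gene influences which.

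The shuffled P values should mostly be unremarkable, with some small ones by chance, so compare the real and shuffled results at each threshold. For a single overall figure per reference, rank the real network's best P value against each shuffle's best. If it beats all 1,000, your empirical P is about 0.001.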